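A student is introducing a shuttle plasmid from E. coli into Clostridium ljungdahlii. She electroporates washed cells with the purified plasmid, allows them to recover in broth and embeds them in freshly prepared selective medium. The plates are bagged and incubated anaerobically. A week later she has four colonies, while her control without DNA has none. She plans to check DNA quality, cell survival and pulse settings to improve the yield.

**1. How did these colonies arise?**

Cells took up free DNA after an electric pulse, survived and maintained the plasmid.

**2. When does plate moisture limit plasmid transfer?**

It does so during matings with E. coli, probably by loosening cell contact. Those need many cells in about 100 µL, left to dry completely on agar dried for days.

**3. Should she change her plan?**

No. She used electroporation, so DNA entered before plating and required no donor contact. She should check the DNA, survival and pulse as intended, including a plasmid known to work.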